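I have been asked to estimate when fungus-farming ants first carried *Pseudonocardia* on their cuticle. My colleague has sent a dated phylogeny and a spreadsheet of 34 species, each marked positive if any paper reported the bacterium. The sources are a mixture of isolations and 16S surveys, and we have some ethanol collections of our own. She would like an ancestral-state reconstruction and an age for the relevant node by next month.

The age will hang on the positives in early-diverging lineages, since just one or two can pull the origin back by tens of millions of years. So what does a positive in this sheet mean?

It could come from a laboratory colony, and captive ants can acquire cuticular *Pseudonocardia* that their wild conspecifics lack. Clean blanks would not warn me, because the bacteria really are there. *Acromyrmex* keeps its native strains for years, but I cannot extend that to other genera. A positive could also come from a crushed ant. Early-diverging attines carry the genus internally, and a 97% 16S match cannot tell gut from cuticle.

I need to rebuild the matrix before fitting anything.

1. I will split the column into cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Blooms and glands will not establish the genus.
2. I will trace each record's time in captivity, tissue, detection method and number of colonies.
3. To fill gaps, I need young workers and foragers preserved at collection from several nests. I will sequence their propleural plates and guts separately, without culturing.
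4. Consistently positive field cuticles become present. Adequately sampled negative ones become absent, with any captive positive noted as probable laboratory acquisition. Species with only captive or whole-ant records become unknown.
5. I will judge traces against blanks and known field carriers, without demanding dominance. For n independent colonies, all negative, the 95% upper bound on prevalence is 1 − 0.05^(1/n), assuming reliable detection. Five negatives still allow about 45%.
6. I will reconstruct under progressively stricter criteria, with rarefied and unrarefied counts, and with sporadic carriers coded each way.

She will get the age supported by field cuticles, along with how far looser coding moves it. Evidence on laboratory acquisition is thin, so testing any disputed species would mean sampling the same colonies at collection and after captivity.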